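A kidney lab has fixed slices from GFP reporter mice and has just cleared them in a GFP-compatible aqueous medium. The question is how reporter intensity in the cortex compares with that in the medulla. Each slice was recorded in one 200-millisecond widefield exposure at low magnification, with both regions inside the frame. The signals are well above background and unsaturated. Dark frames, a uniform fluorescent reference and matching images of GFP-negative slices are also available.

Start with what the camera records. After correction for uneven illumination, a region's intensity is I = k × G × R + B. Here G is its original GFP signal, R is the fraction surviving when it is imaged, k is the instrument response, and B is background.

The ratio between cortex (c) and medulla (m) is therefore:

(Ic − Bc) / (Im − Bm) = (Gc / Gm) × (Rc / Rm).

The last factor matters when regions are imaged days apart or after different numbers of passes. GFP bleaches and also fades at room temperature, so later regions have a smaller R. Such acquisitions are the reason to put 1% (w/w) EDTP, or Quadrol, in the medium, gel and bath.

Here both regions were captured together in one brief exposure. Neither waited longer or underwent extra passes, so the acquisition leaves Rc / Rm at essentially one. The ordinary background-corrected ratio is the right estimate, and the existing medium is suitable.

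1. Subtract the mean dark frame from all images, including the uniform reference.
2. Scale the reference to a mean of one and divide each tissue image by it. This makes k the same across the field.
3. Outline cortex and medulla from anatomical landmarks, excluding folds, bubbles and torn edges.
4. Measure mean intensity within each outline.
5. Estimate B separately for each region from the GFP-negative slices, because kidney autofluorescence varies by region.
6. Subtract those backgrounds and divide the cortical value by the medullary value.
7. Average the slice ratios within each mouse, then report the mean and confidence interval across mice.

A ratio reliably above one can be read as stronger reporter fluorescence in the cortex. The lab can proceed with the images it already has.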